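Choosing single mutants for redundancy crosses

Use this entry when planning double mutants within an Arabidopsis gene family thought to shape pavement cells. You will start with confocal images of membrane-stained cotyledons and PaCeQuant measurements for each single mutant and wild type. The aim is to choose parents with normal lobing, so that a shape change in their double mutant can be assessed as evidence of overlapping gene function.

People usually choose parents that cluster with wild type in a PCA, but a more-lobed mutant can cluster there too. Its own phenotype could later be mistaken for redundancy.

1. Blind the images and trace every in-focus cell contacting a diagonal across each field. PaCeQuant often reports smaller, less lobed cells than this independent sample gives.
2. Include two or three biological replicates, each with at least 60 cells from seven or more plants per genotype, to capture variation between plants.
3. Test area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately, so each gets its own confidence interval.
4. Where the methods conflict, compare automated outlines with a few completely traced fields per genotype. One hunch is that the software loses big, lobed cells, though we could just be sampling and drawing differently while PCA blurs a small shift. If its outlines are bad, our first try would be the hand values for those three measures.
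5. Choose as normal parents only those mutants whose hand-measured, plant-level intervals exclude a meaningful lobing change.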